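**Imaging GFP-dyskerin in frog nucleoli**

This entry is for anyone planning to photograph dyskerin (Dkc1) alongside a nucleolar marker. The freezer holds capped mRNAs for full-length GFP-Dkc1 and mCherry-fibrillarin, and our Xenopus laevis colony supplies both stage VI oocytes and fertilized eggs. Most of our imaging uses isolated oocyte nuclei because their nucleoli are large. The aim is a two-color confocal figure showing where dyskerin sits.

1. **Use embryos for this construct.** Practical experience shows that tagged Dkc1 accumulates in embryo nucleoli. In full-grown oocytes it reaches the nucleus but gives no detectable nucleolar enrichment, so the usual preparation would misrepresent a true resident. Why this happens is unknown.

2. **Inject at the one- or two-cell stage.** Start with 100–500 pg of mRNA, a range taken from general embryo practice. Include mCherry-fibrillarin so that you can find nucleoli independently of GFP.

3. **Image after gastrulation.** Compare GFP inside the red-marked nucleoli with GFP in the surrounding nucleoplasm. Nuclear fluorescence alone does not show nucleolar accumulation.

4. **Do not choose oocytes because Gar1 or Nhp2 works there.** Both partners accumulate in oocyte nucleoli even though Dkc1 does not.

5. **Do not count on washing to save an oocyte preparation.** Soaking nuclei for 20 minutes in oocyte Ringer's solution (OR2) lowers soluble background, but is not a known rescue for Dkc1.

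6. **Build the figure from the embryo images.** Name the developmental stage in the legend, and show both channels.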